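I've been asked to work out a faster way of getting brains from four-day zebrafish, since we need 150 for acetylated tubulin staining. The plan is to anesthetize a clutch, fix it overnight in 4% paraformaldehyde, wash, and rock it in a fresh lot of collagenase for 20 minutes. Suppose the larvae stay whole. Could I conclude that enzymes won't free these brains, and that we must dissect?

I notice that one step is meant to hold the specimen together and the next to take it apart. A preservative that ties proteins to one another probably leaves them harder for an enzyme to dismantle, so a failed digestion may say more about the preservation than about the tissue.

Paraformaldehyde is such a cross-linker, and connective tissue is what I need to loosen. Whole larvae would show only that this pairing had failed. If I blamed enzymes in general, I'd commit us needlessly to over twelve hours of dissection, at about five minutes a brain.

Larvae fixed in trichloroacetic acid (TCA) do fall apart after brief digestion, leaving intact brains, probably because TCA precipitates proteins without cross-linking them. So I'll fix a fresh batch overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton X-100), wash, and rock in 1 mg/mL collagenase in PBS. When they begin to break up, or at 20 minutes, I'll wash in PBST, swirl gently in a dish and collect the brains. Some antigens and bright-field detail survive TCA poorly, but acetylated tubulin stains well, so I'll judge the preparation by whether its fluorescent tracts are continuous.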